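Does matching the data prove that a model's assumptions are right? Geneticists can match a strongly advantageous mutant's takeover of a continuous culture while pretending that generations never overlap. The estimated mutation rate takes up the resulting timing errors and comes out too high. Which omitted process is chiefly responsible remains unknown.

Anatomists matching brain slabs to MRI often treat each cut as one smooth surface, although the hemispheres probably shift past each other. With little freedom in depth, the alignment warps tissue sideways to improve the match. Both fits conceal a faulty premise by distorting something else.

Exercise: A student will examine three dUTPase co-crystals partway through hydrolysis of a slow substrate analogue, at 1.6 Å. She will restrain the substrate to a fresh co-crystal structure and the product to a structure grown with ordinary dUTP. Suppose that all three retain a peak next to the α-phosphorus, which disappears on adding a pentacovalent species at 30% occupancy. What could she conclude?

Solution: Her premise, like the separate generations or the smooth cut, is that product has one pose however it is made. The third occupancy, like the mutation rate or the warp, can take up the error. In one dUTPase, rapidly hydrolysed dUTP yields a relaxed phosphate, rotated about 40°. Analogue cleaved within that enzyme's crystals leaves an inverted phosphate with an oxygen on the attack axis, and hers may behave likewise. Her 30% could therefore be entirely product, and she cannot yet claim an intermediate.

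She needs a product reference from the same analogue co-crystals, aged past four days without replenishment. She should verify loss of the β- and γ-phosphates, build the monophosphate from omit density, and refit with only two tetrahedral species. A mixture should then explain the peak and show weaker density for the leaving group than for the α-phosphate.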